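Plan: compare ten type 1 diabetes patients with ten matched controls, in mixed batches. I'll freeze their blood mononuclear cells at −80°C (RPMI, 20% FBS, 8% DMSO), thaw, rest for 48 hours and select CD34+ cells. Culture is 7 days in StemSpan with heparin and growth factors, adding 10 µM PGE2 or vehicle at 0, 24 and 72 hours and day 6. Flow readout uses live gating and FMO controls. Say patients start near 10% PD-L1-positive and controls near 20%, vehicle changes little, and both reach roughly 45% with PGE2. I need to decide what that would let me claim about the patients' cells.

The step I would examine first is freezing. DMSO exposure, storage at −80°C and thawing can kill some cells and stress the survivors, and the rest among dying cells and serum-exposed monocytes could alter PD-L1. However, CD34+ cells generally tolerate cryopreservation well, and your final measurement comes nine days after thawing, with dead cells excluded. To create the result, freezing would have to affect patients differently or produce a large response that appears only with PGE2. Mixed batches and stable vehicle cultures make that unlikely, provided storage times and recoveries are similar. Absolute percentages might differ in fresh cells, but the comparison should hold.

The culture ingredients also do more than keep cells alive. Heparin modifies growth factor signalling, the factors drive division and differentiation, and the PGE2 solvent could have effects of its own. All are present in the vehicle arm, which barely changes, so they do not explain the rise by themselves. PGE2 could favour the growth of a PD-L1-positive subset, but going from 10% to 45% by selection alone requires roughly a sevenfold relative advantage. Induction is the likelier main explanation, and viable counts and CD34 staining at harvest will show whether the population has changed substantially.

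You could claim that patients' circulating CD34+ cells, after cryopreservation, start with a lower PD-L1-positive fraction, and that PGE2 culture raises it to about the level in treated controls, well above the untreated control level. Their capacity to express surface PD-L1 is therefore retained, and the deficit is correctable ex vivo by this measure. I would not claim greater PGE2 sensitivity from the larger fold increase, since both groups may be reaching a plateau. Durable expression, restored suppression of autoreactive T cells and clinical benefit would each need their own evidence.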